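Delivering a calcium indicator gene to the brain should make neurons report their activity for repeated imaging. With the indicator D3cpv, mouse cerebellar interneurons near the injection brighten within days but can die within a fortnight. Nobody knows why, and the usual three-week wait misses them.

Fluorescent reporters should likewise reveal which pathways a yeast cell is using. But sorbitol, harmless alone, causes considerable unexplained death alongside mating pheromone, and dead cells can seem to have activated only one pathway. Both cases show that tolerance belongs to particular cells under particular conditions.

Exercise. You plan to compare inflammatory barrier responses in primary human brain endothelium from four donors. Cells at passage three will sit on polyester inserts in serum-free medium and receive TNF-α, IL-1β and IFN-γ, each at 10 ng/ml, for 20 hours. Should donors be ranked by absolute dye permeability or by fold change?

Solution. Either ranking presumes that the cells withstand a stock treatment, and wherever they do not, damage gets counted as response. The conventional dose matches the conventional wait, while combining cytokines without serum recalls the combined yeast treatment. The donor who loses most cells could wrongly rank as most responsive. Dead yeast can be filtered out of an analysis, but holes cannot be removed from a bulk permeability value.

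For primary cells this remains a suspicion. Its basis is that stem-cell-derived EECM-BMEC-like brain endothelium on serum-free chips is activated overnight by about 10 pg/ml each, mostly disrupted by 25, and partly lost at 50 to 100, for undetermined reasons. Before choosing a statistic, titrate each donor through 0, 1, 10, 25, 50 and 100 pg/ml, continuing upward if tolerated. Check coverage with a live-cell stain, count nuclei, and compare donors at a dose that raises ICAM-1 while leaving all four layers complete.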